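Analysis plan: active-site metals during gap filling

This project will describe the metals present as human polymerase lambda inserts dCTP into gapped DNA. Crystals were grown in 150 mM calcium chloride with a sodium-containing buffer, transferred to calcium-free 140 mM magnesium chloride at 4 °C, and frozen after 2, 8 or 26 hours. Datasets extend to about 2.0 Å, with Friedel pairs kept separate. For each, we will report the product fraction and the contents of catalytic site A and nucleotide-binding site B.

Our first model of site A will be a calcium/magnesium mixture at every time point, because calcium can remain the majority ion after a day of soaking. Full magnesium occupancy at B will not count as evidence of exchange at A, since the sites can exchange separately. Nor will product, which builds up throughout the soak while occupancy reflects the instant of freezing.

1. We will initialize A at 0.7 calcium and 0.3 magnesium, limit the sum to one, and hold B-factors near those of the coordinating atoms. Site B and product fractions will be refined independently.

2. Because these initial values have narrow support, we will check convergence from other ratios.

3. We will also refine calcium alone to occupancy p. For a full site, the calcium fraction is about (18p − 10)/8, so p near 0.56 is compatible with none.

4. We will inspect anomalous maps, trusting a missing calcium peak only when sulfur or phosphorus peaks appear. Distances cannot separate calcium from sodium.

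Occupancies will be reported as approximate, and lighter ions accepted wherever excess scattering is absent.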